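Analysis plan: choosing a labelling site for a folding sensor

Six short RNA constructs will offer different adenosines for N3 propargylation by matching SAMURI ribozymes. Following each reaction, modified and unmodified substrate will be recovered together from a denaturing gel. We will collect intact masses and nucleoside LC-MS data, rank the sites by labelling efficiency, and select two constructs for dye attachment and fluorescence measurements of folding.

The ranking will count +28 Da material as candidate labelled product. Short, related SAMURI products change from +38 Da to +28 Da over gel purification and remain clickable. Scoring only +38 Da could therefore put our best site last. Ring opening with subsequent formyl loss is the likely chemistry, but the ranking does not rely on that assignment.

1. Each crude reaction will be measured immediately at one hour, with its unmodified control, and examined for +38 Da.
2. Each purified sample will be measured again, with +28 Da expected. The paired spectra will show whether our constructs convert.
3. The approximate labelled fraction will be the summed +28, +38 and any +56 Da signals, divided by that sum plus the unmodified signal. The same search will cover stored, long-incubated and gel-free samples, because the roles of workup and time have not been settled.
4. Alkyne function will be tested using 10 μM RNA, 500 μM CuBr, 1 mM TBTA and 1 mM biotin azide in water/DMSO/tert-butanol (5:3:1), held at 37 °C for 1 hour. Shifts will be scored against unclicked product to exclude the shift from modification alone.
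5. Digests will be examined at m/z 296.13 as supporting evidence. We will not rank on m/z 306.12, which misses the converted nucleoside, or on absorbance at 260 nm, where it coincides with guanosine.
6. If the sensor turns out to require an intact adduct, a fresh sample will be divided between gel purification and an equally long hold in pH 7.5 buffer at the elution temperature. Markedly more conversion after the gel will prompt a gel-free attempt and another spectrum. Comparable conversion will mean using fresh material, while no conversion will leave +38 Da as the expectation. We will draw no structural conclusion from this check.

The two constructs with the highest labelled fractions and a clear click shift will advance to dye attachment.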